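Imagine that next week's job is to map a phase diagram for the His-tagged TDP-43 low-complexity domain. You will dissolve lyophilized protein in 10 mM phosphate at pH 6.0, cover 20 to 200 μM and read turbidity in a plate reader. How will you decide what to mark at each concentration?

You need the microscope, because in this system 200 micromolar scatters about as weakly as 20. Dilute that top sample to 100 and it gets cloudier. Yet even at 100, the droplets are under a micrometer and won't fuse, while at 40 they are larger and do. So a clear well cannot tell you that you need more protein. Look at a more dilute one first. Start with 40 micromolar after five minutes at 25 degrees Celsius, image the rest at the same age, and label every point by droplet size and fusion.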